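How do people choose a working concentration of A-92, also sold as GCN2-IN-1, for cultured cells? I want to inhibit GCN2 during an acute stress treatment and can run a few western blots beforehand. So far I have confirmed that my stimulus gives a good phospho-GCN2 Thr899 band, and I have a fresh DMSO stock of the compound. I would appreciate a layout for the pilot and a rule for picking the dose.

GCN2 autophosphorylation can remain largely intact at A-92 doses that already prevent phosphorylation of its substrate, eIF2α. If you wait for Thr899 to vanish, you may decide that an effective drug has failed, or overdose. Just a few times the useful concentration can raise phospho-eIF2α without any other stress. Base your choice on the substrate.

1. Prepare vehicle and roughly twofold drug steps, such as 1.25, 2.5, 5, 10 and 20 µM. Run every condition both stressed and unstressed. The drug-only lanes let you distinguish incomplete inhibition from stress caused by the compound.

2. Use the stimulus and timing of your real experiment. For U2OS cells, one starting point is 20 mJ/cm² at 254 nm, followed by two hours of recovery in drug.

3. Blot for phospho-eIF2α Ser51, total eIF2α and a loading control. Thr899 is optional confirmation that the stimulus activated GCN2.

4. Work out R, phosphorylated over total eIF2α, for each lane. The remaining response is (R stressed with drug − R unstressed with vehicle) / (R stressed with vehicle − R unstressed with vehicle).

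5. Choose the lowest dose that brings this close to zero while its drug-only lane stays at or below baseline. Keep that dose even if Thr899 is still intense. If Ser51 climbs again further up the series, you have probably overshot.

6. Confirm that GCN2 knockout or knockdown suppresses the induced signal and gives a similar phenotype. If your stimulus also activates PERK, PKR or HRI, aim for the level in stressed GCN2-deficient cells, because you will not reach baseline.

Do not add more drug to abolish downstream effects. After UV, some translation arrest and stress granule formation survive GCN2 depletion.

These concentrations rest on limited evidence, and results across labs are mixed, so check the pattern with your own cells and stimulus. Other inhibitors may behave differently.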